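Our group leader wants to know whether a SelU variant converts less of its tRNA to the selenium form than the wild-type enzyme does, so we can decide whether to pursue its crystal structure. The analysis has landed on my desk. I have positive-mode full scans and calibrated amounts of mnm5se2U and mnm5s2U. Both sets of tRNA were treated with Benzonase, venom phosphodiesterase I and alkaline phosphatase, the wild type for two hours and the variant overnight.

The unequal digestion times catch my eye. With these enzymes, both targets can persist as dinucleotides, whose cleavage apparently also gives unidentified products 154 Da above the nucleosides. Digestion could therefore masquerade as altered SelU activity. Even the overnight samples could read low, however well a free spike is recovered.

I'll search all retention times for those products first, at m/z 458.1 for sulfur and 506.0 for selenium, starting at ±0.2 and then narrowing. I'll also extract the nucleosides (304.096, 352.041) and dinucleotides (610.121, 658.066). Isotopes, base fragments and an enzyme-only blank will test the assignments.

Each total is the sum of three areas, each divided by its own response factor. My comparison then uses Se total/(Se total + S total), which is semiquantitative if I assume equal responses.

The evidence is qualitative and from a single laboratory, so I can't assume the losses cancel. I'll redigest both samples side by side at several doses and times, ideally with a quantified modified oligonucleotide, and look for stable totals. If large extra forms remain uncalibrated, our decision should await a validated digestion.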